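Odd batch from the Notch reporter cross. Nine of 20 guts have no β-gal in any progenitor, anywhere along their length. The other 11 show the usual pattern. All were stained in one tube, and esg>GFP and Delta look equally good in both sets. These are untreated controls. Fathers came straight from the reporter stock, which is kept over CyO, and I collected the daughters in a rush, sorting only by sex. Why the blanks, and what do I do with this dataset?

The nine blanks almost certainly inherited CyO instead of the reporter. Fathers carrying the reporter over CyO pass it to half their offspring, and 11 to 9 is just what you would expect without sorting against Curly. The shared tube and equally good GFP and Delta argue against a staining failure, while true loss of Notch signalling should produce clusters of excess Delta-positive cells.

The quickest check is to look at any remaining siblings, of which roughly half the GFP-positive ones should have curly wings. If you kept individually matched carcasses, check their wings or run a lacZ PCR. Otherwise, stain five Curly and five straight-winged GFP-positive sisters separately, expecting only the Curly ones to be blank. Should straight-winged flies also be blank, check the reporter stock by PCR or staining for contamination or loss of the insertion.

You can keep the 11 positive guts and analyse them as n = 11. Exclude the nine as presumed non-carriers rather than scoring them as zeros, and record that genotype was inferred from staining. I would leave them out of cell counts too, since the balancer gives them a different genetic background. If 11 is fewer than you planned, add another independently collected batch with its matching experimental groups.

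Any treated groups collected the same way need more care, because a blank gut there could be either a non-carrier or real Notch inhibition. Keeping the blanks could create an effect, and dropping them could hide one. If the treatment could plausibly abolish the signal and you cannot establish genotype independently, repeat that comparison.

For the next cross, collect only straight-winged daughters and confirm that they have GFP. Score them once the wings have fully expanded, and take care if you rear at 18°C, where Curly can be subtle. If the stock produces healthy non-Curly males, those should be homozygous, and using them as fathers gives every daughter the reporter.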